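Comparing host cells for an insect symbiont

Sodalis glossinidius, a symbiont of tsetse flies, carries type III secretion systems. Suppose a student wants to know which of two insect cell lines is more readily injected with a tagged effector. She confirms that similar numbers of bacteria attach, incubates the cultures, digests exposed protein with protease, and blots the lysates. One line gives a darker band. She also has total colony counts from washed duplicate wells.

Protease spares whatever the host membrane encloses, including whole bacteria and any effector they secrete there. Lines with equal attachment can differ severalfold in uptake, so the darker band may simply reflect more engulfed symbionts. Total colony counts merge the inside and outside populations and cannot correct for this.

To separate them, prepare slides with the same medium, dose, and incubation time, plus an earlier time point. Label intact cells with an antibody to the bacterial surface. Then fix, permeabilize, and label all bacteria in a second color. Bacteria bearing only that color are internal. Score about 150 cells per condition across independent experiments.

Next, divide one line's value by the other's for band intensity, internal bacteria per cell, and external bacteria per cell. If the band ratio resembles the internal ratio, report more cell-associated effector accompanying more internalization. If uptake is negligible or similar, injection remains a reasonable explanation.

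Support for this reasoning is correlative and comes from another species, so check whether conditions that equalize uptake also equalize your bands.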